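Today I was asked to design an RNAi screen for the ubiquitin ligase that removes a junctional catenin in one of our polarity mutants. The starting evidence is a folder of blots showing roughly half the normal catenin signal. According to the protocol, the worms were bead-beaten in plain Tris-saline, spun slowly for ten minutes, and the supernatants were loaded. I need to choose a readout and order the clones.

A slow spin of a detergent-free homogenate can pull down much of a membrane-bound protein, and the amount can vary with genotype. My missing catenin could therefore have gone out with the debris, leaving no ligase to find.

Before ordering, I will boil whole worms in SDS and blot them uncleared. I will also repeat the old preparation, resuspend each pellet to its supernatant's volume, and run equal volumes to obtain pellet/(pellet + supernatant). If only that fraction changes, I should study localization. If the total drops, I can pursue degradation, using uncleared samples as my readout.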